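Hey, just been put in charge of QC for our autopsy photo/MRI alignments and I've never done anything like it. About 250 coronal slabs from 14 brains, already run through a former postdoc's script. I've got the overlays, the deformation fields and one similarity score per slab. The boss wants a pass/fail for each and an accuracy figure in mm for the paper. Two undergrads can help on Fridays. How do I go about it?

Use visual ratings for pass/fail and landmarks for accuracy, since similarity scores can't give you millimeters.

Agree on criteria first, for example correct MRI depth in both hemispheres and at the midline, boundaries within 2 mm (depending on your smallest target), and no folding (Jacobian determinants at or below zero). The hemispheres may shift independently during cutting, so flag one-sided or midline mismatches for refitting per hemisphere and blending. Train the undergrads on 15 slabs, then have both rate everything independently while you settle disagreements.

Next, randomly pick four slabs per brain, spread front to back. Have both mark five matching landmarks covering both sides, such as ventricle corners, on the original photos and MRI volumes in 3D Slicer, without seeing overlays. Apply the saved transforms and measure the distances in 3D, testing one slab first to catch direction or unit mistakes.

Report median and 95th percentile error, with and without failures, plus pass rate and between-rater disagreement. Budget four to six Fridays.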